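A cytometrist would naturally assume that cells brighter than a control lacking an antibody carry that antibody's target. But mast cells in older marrow cultures also grab irrelevant antibodies, so mere stickiness gets read as cell identity.

A membrane biochemist might equally assume that uptake restored by calcium proves calcium sensing. In charged vesicles at low salt, magnesium can restore it too, probably by steadying the membrane. Both have let an all-or-nothing comparison stand for a specific one.

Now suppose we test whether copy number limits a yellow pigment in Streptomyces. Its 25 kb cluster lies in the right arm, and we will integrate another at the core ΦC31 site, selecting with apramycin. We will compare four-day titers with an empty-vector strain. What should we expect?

Again we're comparing a whole package with its absence, so every effect of the package will look like the one we intended. Copy number stands where antibody recognition and calcium sensing stood, and chromosomal context comes along uninvited. Titer may well rise, even beyond double, without dosage being responsible.

Relocation alone can give up to about fivefold, equalling two copies, or give nothing. Results differ between labs, and no analogy will predict yours. So delete the native cluster, place one verified copy at ΦC31, and ferment several clones beside both strains. Their gain over empty vector belongs to relocation, and only the further gain in the two-copy strain argues for dosage.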